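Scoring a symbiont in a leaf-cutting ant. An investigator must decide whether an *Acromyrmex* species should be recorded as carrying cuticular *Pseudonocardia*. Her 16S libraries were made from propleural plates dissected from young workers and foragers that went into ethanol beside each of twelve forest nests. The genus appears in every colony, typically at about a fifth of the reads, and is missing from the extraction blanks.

A detection can misrepresent the natural cuticle under two conditions. If ants have lived in captivity, they may have gained Actinobacteria that wild members of their species lack, and long retention of native strains in one genus is no guarantee for another. If ants were extracted whole, the reads may come from gut *Pseudonocardia*, which clusters with the cuticular form at 97% identity.

Here the material consists of plates from workers preserved at the nest. There was no period of rearing, and the gut was left out of the extract. The ordinary reading is correct, and the species is scored as present.

The routine checks are already satisfied. Detection is consistent across independent colonies, both age groups were sampled, and the blanks are negative. A fifth of the reads is ample, since Actinobacteria usually account for less than a quarter in field samples.

The investigator should enter the score with its locality, tissue, detection method and colony count, and proceed with her comparative analysis. No further collection is needed to support it.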